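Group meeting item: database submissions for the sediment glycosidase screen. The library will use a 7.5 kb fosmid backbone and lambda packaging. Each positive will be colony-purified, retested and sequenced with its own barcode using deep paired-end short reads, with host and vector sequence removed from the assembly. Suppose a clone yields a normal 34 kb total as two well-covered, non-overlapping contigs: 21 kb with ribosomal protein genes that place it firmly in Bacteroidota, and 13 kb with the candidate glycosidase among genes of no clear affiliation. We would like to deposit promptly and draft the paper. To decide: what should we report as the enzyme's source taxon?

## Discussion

The tempting assignment is Bacteroidota, since ribosomal protein genes are good markers and 34 kb plus 7.5 kb of vector gives a packageable 41.5 kb. That transfers to the enzyme only if both contigs came from one piece of sediment DNA.

Colony purification and individual barcodes make mixed clones or misassigned reads unlikely, particularly with both contigs well covered. Retesting confirms the activity, but says nothing about linkage. So why would a deeply sequenced insert come out in two pieces? A repeat or a stretch removed as host sequence could break it. Simple ligation of two unrelated fragments would usually assemble straight across the junction, giving one chimeric contig.

But vector sequence was also removed, and I have been assuming there was only one copy. Ligation can produce a concatemer of vector, 21 kb fragment, vector and 13 kb fragment. That totals 49 kb, still within lambda's packaging range of roughly 38 to 52 kb. Either fragment with a single vector would be too small, so packaging would favor their travelling together, passing over the internal cos site. The assembler would collapse the identical backbones, and vector removal would leave exactly two clean, non-overlapping contigs with a reassuringly normal total. They could come from unrelated organisms.

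Size selection of the inserts would make this rarer, and I cannot say it is more likely than an ordinary assembly break. It fits well enough, though, that the 21 kb contig cannot yet speak for the other.

I would deposit the enzyme as coming from an uncultured organism in a sediment metagenome, taxon unassigned, with the contigs as separate records. Before naming a phylum in the paper, I would inspect the unfiltered reads. Four vector-insert junctions and roughly doubled vector depth would indicate the double construct. If there are only two, I would bridge the gap by PCR and sequencing, and report probable Bacteroidota origin only if the connection looks native.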